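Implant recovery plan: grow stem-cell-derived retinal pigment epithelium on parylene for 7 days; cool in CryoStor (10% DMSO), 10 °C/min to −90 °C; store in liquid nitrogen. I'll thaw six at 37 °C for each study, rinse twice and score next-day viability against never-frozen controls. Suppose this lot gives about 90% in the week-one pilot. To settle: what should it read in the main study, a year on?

The lot, freezing run and thaw procedure are the same, so the only new variable is a year in storage. Could the cells deteriorate in that time? That would need chemical reactions or ice crystal growth, and both require molecular mobility. Liquid nitrogen holds the implants at −196 °C, far below the glass transition of the freeze-concentrated DMSO solution at roughly −120 °C, so both effectively stop. Background radiation continues, but a year's dose is of the order of a milligray, far too little to affect viability.

The losses come during cooling, warming and DMSO removal, and each implant goes through those once, whenever it is thawed. Storage time would count only if the tank ran dry or the rack repeatedly warmed above the glass transition, which routine tank care prevents.

The main study should read about 90% next-day viability, within the scatter seen among the six pilot implants, and compare with never-frozen controls much as the pilot did. No allowance for the year is needed.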